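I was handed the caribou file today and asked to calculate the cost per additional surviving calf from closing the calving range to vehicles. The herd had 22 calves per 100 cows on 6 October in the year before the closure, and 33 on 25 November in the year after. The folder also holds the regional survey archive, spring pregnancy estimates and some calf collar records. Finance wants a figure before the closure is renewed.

My denominator is the number of extra calves, so everything rests on that gain of eleven. I was about to call it a minimum, since the second cohort had 50 more days in which to die. But observed ratios can go up over autumn, perhaps because cows with calves are slow to join the groups a crew can spot. That explanation is unproven, so I need to see what our own counts do.

I will model the archived ratios on day of year and year, giving each herd a random intercept and keeping growing and declining periods apart. First I should plot date against year. If flights crept steadily later, I cannot untangle the two.

Taking 6 October as my reference, provided the archive covers it, the second ratio becomes 33 − 50b, where b is the daily slope. A slope of 0.22 would erase the entire benefit. I will rerun this at each end of the slope's interval, even if that spans zero, and include sampling error from both flights.

If the archive is unusable, I only have rough scenarios: around ten more calves per 100 cows each month in a growing herd, and little change, possibly a slight drop, in a declining one. The first would more than cover our gain.

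Next I will divide each adjusted ratio by that spring's pregnancy rate, so that extra births do not pass for better survival. This assumes few cows died, and it will read low if barren cows were missed.

Then I will compare collar survival to 6 October. Catching mostly early calves flatters survival, so I need a Cox model on collaring date, with predictions weighted by the herd's birth dates. The collars may still read higher.

Finance will get a range. If it includes no extra calves, I must say that the benefit is not established and the cost per calf has no upper bound.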